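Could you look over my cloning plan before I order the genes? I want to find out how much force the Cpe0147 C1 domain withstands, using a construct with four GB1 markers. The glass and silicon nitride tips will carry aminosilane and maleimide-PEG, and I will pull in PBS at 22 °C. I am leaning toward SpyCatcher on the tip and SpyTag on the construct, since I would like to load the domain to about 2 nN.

Order the construct with Fgβ, and put SdrG on the tip. That handle is reversible, yet you can expect it to exceed 2 nN. In bench experience with your surface chemistry, covalent SpyTag/SpyCatcher pickup tops out lower, by a margin you should not assume in advance.

The cause is unsettled. Repeated pulls through a reversible handle may strengthen the anchors by triggering ring hydrolysis, while a covalent tether gets only one pull. However, the polyproteins and tip proteins also differ between the two setups, and either could contribute.

1. Run a pilot at 1.6 μm/s and set your working force range from its detachment forces.
2. Keep only single tethers showing four GB1 steps of about 18 nm.
3. Calculate each loading rate as retraction speed times the slope of force against piezo displacement just before rupture, because faster pulling raises detachment forces.
4. If C1 never unfolds, report it as stable only up to the forces those tethers reached.

Make the Fgβ version your working construct.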